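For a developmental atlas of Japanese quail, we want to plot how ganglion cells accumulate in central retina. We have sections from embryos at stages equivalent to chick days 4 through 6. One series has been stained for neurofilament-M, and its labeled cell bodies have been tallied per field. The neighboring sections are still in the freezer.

Start with how a cell enters the tally. In chick, precursors of all retinal neuron classes pass through a period of neurofilament-M and RA4 expression. Thus the labeled count is N = G + P, where G represents labeled ganglion cells and P represents other young neurons and precursors. P changes with stage, so no constant correction recovers G. Sorting by shape or depth also fails, because amacrine and horizontal precursors move vitreally too.

Islet1 gives a sum whose unwanted terms can be identified. Through about chick day 6, it is approximately I = G + H + C. Here H represents a few horizontal cells, which carry Prox1. C represents the earliest cholinergic amacrine cells, which lack Prox1 but show choline acetyltransferase (ChAT) around day 6.

It follows that G ≈ I − H − C. Co-stain the frozen sections and count Islet1-positive cells lacking both Prox1 and ChAT at a fixed central location.

These premises come from largely qualitative chick staining. Test them in quail by checking for broad agreement with Brn3a and no overlap with AP2α.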